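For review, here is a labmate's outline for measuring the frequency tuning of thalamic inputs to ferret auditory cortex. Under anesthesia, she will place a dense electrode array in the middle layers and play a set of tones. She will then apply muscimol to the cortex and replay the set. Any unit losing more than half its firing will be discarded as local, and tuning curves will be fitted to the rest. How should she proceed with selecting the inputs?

The discard step needs revising, because it assumes that incoming axons are unaffected. In the visual cortex of anesthetized mice, a high dose of cortical muscimol costs thalamocortical axons some 80% of their average firing. A similar loss here would remove much of her intended sample. That result differs between labs and may not transfer to ferret hearing, so she should test for it with baseline and vehicle recordings.

She should first shortlist well-isolated units by waveform, using the slow, widely distributed second peak seen in mice as a starting guide. After muscimol, she should compare them with adjacent somatic units. Any shortlisted unit that remains active while those are almost silent is a putative input, whether its rate has dropped or held. If both kinds stop, or both continue, she should adjust dose and coverage before classifying anything.

She should then silence the medial geniculate while auditory cortex is still suppressed. Near-complete loss of the surviving activity supports thalamic origin. I recommend adding that step and fitting the confirmed units' baseline tone responses.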